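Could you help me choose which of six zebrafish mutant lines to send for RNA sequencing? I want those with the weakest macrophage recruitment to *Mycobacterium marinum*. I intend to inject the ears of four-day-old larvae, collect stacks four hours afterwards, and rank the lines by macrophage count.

Before ranking anything, image around the ear in infected and mock-injected wild types. Macrophages congregate outside the vesicle at this age, so interior counts could make responsive lines look unresponsive. Entry is better at three days, on qualitative evidence.

If many recruits are outside, adding a surrounding band is worth trying, but is unvalidated. With sequencing at stake, I would then inject at three days, when interior counts work. Rank each line against its own mocks, and test uninfected tail amputation before selecting any as infection-specific.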